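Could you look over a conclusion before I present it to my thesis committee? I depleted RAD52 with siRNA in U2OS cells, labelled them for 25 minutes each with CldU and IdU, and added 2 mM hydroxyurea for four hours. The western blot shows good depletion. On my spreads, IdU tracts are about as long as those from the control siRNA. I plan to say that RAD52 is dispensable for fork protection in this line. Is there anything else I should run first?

Repeat the assay with an S1 nuclease digestion before spreading, and hold the conclusion until you have seen it. Your slides show only that at least one labelled strand remains. If MRE11 has eaten the other strand of a reversed fork's arm, the fibre will still look complete. RAD52 may normally help MUS81 clip off the leftover flap, so your knockdown could be concealing degradation. S1 removes that single-stranded remainder.

Set up both siRNAs in hydroxyurea with and without 50 µM mirin, and include unstalled cells. Seed two dishes for every condition. Run a neutral comet assay first to make sure that your harvest precedes double-strand breakage, since resection from breaks would confuse the answer.

At harvest, leave the cells attached and permeabilise them for 5–10 minutes with 0.5% Triton X-100 in 10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂ and 300 mM sucrose. Rinse in PBS and then in S1 buffer, which is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6. Incubate one dish with 20 U/mL S1 and its twin with buffer alone for 30 minutes at 37°C. Rinse in S1 buffer and then PBS containing 0.1% BSA. Scrape, pellet, lyse and spread.

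Score IdU length in two-colour fibres, comparing digested knockdown cells with digested control cells. Shortening that appears only with S1 and is prevented by mirin supports MRE11-dependent degradation.

Daughter-strand gaps are also cut by S1, so identify the exposed strand by staining for IdU without denaturation. Label nascent DNA for 20 minutes and, separately, parental DNA for 24 hours with a two-hour chase. Degradation predicts extra nascent signal that mirin suppresses.

The supporting fibre evidence is thin and comes from inhibitor-treated fibroblasts, so use independent repeats to establish the effect in U2OS.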